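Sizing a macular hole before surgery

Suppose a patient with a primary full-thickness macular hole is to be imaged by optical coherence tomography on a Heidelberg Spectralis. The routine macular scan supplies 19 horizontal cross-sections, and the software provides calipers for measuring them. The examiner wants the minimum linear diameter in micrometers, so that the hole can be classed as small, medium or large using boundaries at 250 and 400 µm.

Take this measurement from a centered radial scan. The 19-line horizontal raster gives diameters about 50 µm smaller on average, and relying on it puts roughly one hole in five in a different size group. Experience does not remove the shortfall, which affects experts and trainees alike.

The minimum linear diameter is the narrowest gap within the hole's widest meridian. That meridian is usually tilted away from horizontal, so the raster probably misses the long axis of an oval hole. Its widely spaced lines may also pass to either side of the center. Sections that radiate through the middle of the hole address both possibilities.

1. Select a radial pattern of 24 sections. A target for the other eye is one workable way to steady fixation.
2. Center the pattern on the hole by hand, and repeat any decentered acquisition.
3. Look through all the sections and choose the one in which the hole is widest.
4. In that section, find the narrowest gap between the hole's walls. The 1:1 µm display is a suitable view for this.
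5. Measure the gap parallel to the retinal pigment epithelium, avoiding any operculum.
6. Write the scan mode beside the value.

Expect repeatability broadly like that of a raster, with beginners less consistent in either mode. Two readers can differ by up to about 60 to 80 µm. Even when they agree closely, both may share the bias of the scan, so a second reading of the raster is no substitute for a radial acquisition.

Radial sizing has not been shown to be closer to true size or to predict surgical outcome better. Keep a horizontal value, therefore, when a protocol demands one or when comparing with a trial or guideline built on horizontal scans. For other routine sizing, apply the 250 and 400 µm boundaries to the radial value and enter that group in the record.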